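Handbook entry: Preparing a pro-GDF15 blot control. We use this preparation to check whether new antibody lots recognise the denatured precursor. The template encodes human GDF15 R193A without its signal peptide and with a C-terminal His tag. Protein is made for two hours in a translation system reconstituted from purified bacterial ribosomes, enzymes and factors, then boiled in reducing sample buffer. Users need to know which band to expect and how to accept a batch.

The translation system is built from purified components, so it contains no proprotein convertases. R193A can still be processed when a host such as Caco-2 supplies suitable proteases, which is why cultured lines need individual validation. This protein never meets a cell, and you can treat it as precursor.

1. Estimate its mass at 0.11 kDa per residue, including the tag. Expect a little over 30 kDa, because this system adds no glycans.

2. Run the product beside a reaction without template on a reducing gel. This identifies background bands from the reagents.

3. Probe with an established GDF15 antibody. Some reconstituted systems contain His-tagged factors, which would confuse an anti-His blot.

4. Accept the batch if it gives a dominant, template-dependent band of the predicted size, since this indicates full-length translation.

5. Probe equal loads with the old and new antibody lots at matched exposures, so that differences reflect the antibody.

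6. Freeze the remainder in single-use aliquots to keep later comparisons consistent.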